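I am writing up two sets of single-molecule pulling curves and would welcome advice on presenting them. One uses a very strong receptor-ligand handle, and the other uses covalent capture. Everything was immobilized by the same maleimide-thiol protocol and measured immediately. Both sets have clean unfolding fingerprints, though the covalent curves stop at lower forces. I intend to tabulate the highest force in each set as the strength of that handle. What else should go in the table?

That table would assign to the covalent handle a failure that probably happened in an anchor. Identical coupling does not guarantee identical anchors at rupture. Maleimide-thiol adducts start out with a closed ring and become stronger when it hydrolyzes, a reaction that tension speeds up. Your receptor-ligand pair allows repeated loading, especially of the tip anchor, whereas covalent capture destroys each tether on first use. A lower ceiling is therefore plausible with nothing wrong in the handle.

Label the column "tether detachment force" and state the loading history for each end. Replace the maxima, which depend on how many curves you collected, with medians and upper percentiles from single tethers. Match the loading rates, obtained by multiplying retraction speed by the final slope of force versus piezo displacement.

Present ring opening as a likely explanation, since it has little direct support in this setting. To test it, repeat the covalent measurement on the same construct with and without mild alkaline hydrolysis of both surfaces. An upward shift with intact fingerprints would point to the anchors.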